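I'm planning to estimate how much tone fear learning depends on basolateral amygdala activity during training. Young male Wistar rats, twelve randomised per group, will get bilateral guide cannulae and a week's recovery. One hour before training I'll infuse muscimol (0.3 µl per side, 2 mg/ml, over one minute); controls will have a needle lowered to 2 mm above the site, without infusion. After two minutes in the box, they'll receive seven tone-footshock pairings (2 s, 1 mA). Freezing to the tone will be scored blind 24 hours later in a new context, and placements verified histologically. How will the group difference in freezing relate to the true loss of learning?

One possible worry is that muscimol changes movement or exploration during training. To explain a large deficit, it would have to stop the rats registering the tone or shock. Pavlovian pairing requires no particular movement, a 1 mA shock is hard to miss, and local amygdala inactivation generally leaves shock reactions intact. You also measure freezing a day later, when the drug should have largely worn off, so altered activity is unlikely to contribute much.

Your controls also escape both the fluid and the last 2 mm of needle track. Mechanical damage could therefore be counted as a drug effect, but it would have to disable much of the nucleus on both sides. A fine needle and 0.3 µl are unlikely to do that, and your histology should reveal exceptions. Vehicle infusion at full depth would be cleaner. The dose, 0.6 µg per side, may also reach the neighbouring central amygdala over an hour, which limits how precisely you can name the responsible nucleus.

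Finally, freezing is a bounded measure. Seven strong pairings may put controls near the ceiling, so a modest loss of learning could be understated. That would matter most with partial inactivation, whereas this dose, correctly placed, should impair acquisition enough to bring freezing well below the ceiling.

I would expect much less tone freezing in the muscimol group, and the difference should be a fair reflection of a large, real loss of learning, with little inflation from motor effects or the sham procedure. Report it alongside pre-tone freezing, attribute it to inactivation centred on the basolateral amygdala, and avoid treating the percentage fall in freezing as an exact percentage of memory lost.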